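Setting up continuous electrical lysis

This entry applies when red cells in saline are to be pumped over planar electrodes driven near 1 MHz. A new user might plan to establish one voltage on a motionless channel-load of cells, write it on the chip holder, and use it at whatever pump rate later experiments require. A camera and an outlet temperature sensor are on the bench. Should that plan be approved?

No. Motionless cells can settle on electrode centres and survive in a chip that lyses flowing cells, although this has only been noted in passing. One voltage also cannot be trusted at every rate, because faster flow needs more.

1. Pump unpowered for 10 seconds, to establish that intact cells reach the outlet.
2. Apply power and film both widened ends at 30 frames per second, so that an interrupted supply is not mistaken for lysis.
3. Allow about 20 seconds for the outlet to clear while cells keep entering, because clearing can lag.
4. Stay well below 55 °C at the outlet, since heat alone ruptures red cells there.
5. Switch off and see cells return, which ties clearing to the power.
6. Cool the chip and repeat across voltages and speeds, to cover the rates you need.
7. If completeness matters, count effluent cells, including a power-off flush, because trapping also empties the outlet.

Label the holder with voltage and speed pairs, and approve only settings that worked under flow.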